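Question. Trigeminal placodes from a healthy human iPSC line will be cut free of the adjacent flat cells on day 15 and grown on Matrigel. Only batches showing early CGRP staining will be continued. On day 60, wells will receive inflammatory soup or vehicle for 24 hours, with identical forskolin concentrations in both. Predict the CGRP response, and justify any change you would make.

Model answer. Forskolin stimulates release by itself, but it is matched between treatments and so cannot create a difference between them.

The prediction turns on the fact that the cells spend most of their development apart from their original neighbours. An identity that has begun to appear may still need outside support, and can fade when that support is withdrawn.

Expect little CGRP and no useful response to soup. The flat cells probably supply an unidentified signal that maintains peptidergic fate, and placodes grown without them become non-peptidergic, with persistent RUNX1. Early CGRP staining gives no assurance, because it occurs on the way to either fate. The experiment would understate how well this line can respond to inflammation.

The change is to carry the flat cells through replating. Use Accutase to dissociate the complete day-15 culture, and plate 200,000 total cells/cm² on Matrigel in maturation medium containing 2 µM forskolin. On day 60, confirm fate by co-staining for CGRP and a neuronal marker. Prepared this way, most neurons should be CGRP-positive, and soup should raise release to roughly three times the vehicle level.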